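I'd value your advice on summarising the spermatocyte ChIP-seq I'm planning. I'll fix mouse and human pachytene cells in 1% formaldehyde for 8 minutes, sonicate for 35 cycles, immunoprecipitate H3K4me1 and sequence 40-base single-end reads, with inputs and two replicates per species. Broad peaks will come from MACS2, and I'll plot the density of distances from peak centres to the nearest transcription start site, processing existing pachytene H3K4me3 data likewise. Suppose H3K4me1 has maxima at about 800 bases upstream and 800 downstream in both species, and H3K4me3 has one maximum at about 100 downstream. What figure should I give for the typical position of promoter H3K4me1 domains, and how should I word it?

The obvious figure is about 800 bases on either side of the start site. I'd report both modes, since averaging the signed distances would give roughly zero, where the centres are relatively scarce.

Could the two humps just reflect the nucleosome-free gap at active promoters? If that gap were splitting domains regardless of the mark, H3K4me3 should also give two humps when processed the same way. Instead it gives one, at about +100. The gap is also only roughly 100 to 200 bases wide, and its bordering nucleosomes would sit much closer in than your maxima, which are 1,600 bases apart. That separation fits H3K4me1 flanking a central H3K4me3 domain, and you see it in both species.

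So the straightforward reading holds, and I'd write: "In mouse and human pachytene spermatocytes, promoter-proximal H3K4me1 peak centres were bimodally distributed, with modes approximately 0.8 kb upstream and downstream of the nearest transcription start site, flanking a single H3K4me3 mode approximately 0.1 kb downstream."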